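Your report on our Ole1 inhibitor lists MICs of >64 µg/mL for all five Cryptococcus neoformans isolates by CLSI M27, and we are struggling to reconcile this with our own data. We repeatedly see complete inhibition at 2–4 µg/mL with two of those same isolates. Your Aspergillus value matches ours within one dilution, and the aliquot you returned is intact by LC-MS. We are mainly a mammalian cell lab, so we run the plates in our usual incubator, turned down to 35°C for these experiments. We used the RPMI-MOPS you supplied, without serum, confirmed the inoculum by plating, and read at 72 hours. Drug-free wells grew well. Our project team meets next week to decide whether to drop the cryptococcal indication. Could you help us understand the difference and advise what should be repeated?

The most likely difference is CO2, assuming your incubator still supplies the usual 5%. CLSI M27 plates are incubated in ambient air. An inhibitor of unsaturated fatty acid synthesis can look inactive against C. neoformans in air yet inhibit it in 5% CO2, possibly because CO2 remodels its membranes. Both results could be correct, and I would not drop the indication on these MICs. The intact aliquot and matching Aspergillus value argue against a compound problem, and the match also fits this explanation, since A. fumigatus does not appear to share the CO2 effect.

Please confirm the CO2 setting, then prepare duplicate plates of the two shared isolates from one inoculum and dilution series, covering 0.125 to 64 µg/mL. Incubate one set in 5% CO2 and the other in air, both humidified at 35°C with loose lids. Include fluconazole, which also gains activity in CO2, plus solvent and growth controls, and read both 50% and complete inhibition at 72 hours against controls from the same atmosphere. Starting two or three independent cultures now should give you an answer before the meeting. Ideally, we would run the same comparison on all five isolates.

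Measure the pH in spare wells too, because CO2 can slightly acidify even MOPS-buffered medium. If it falls, an air plate adjusted to that pH will separate the two effects. Adding wells in CO2 with about 100 µM oleate on fatty acid-free BSA, alongside BSA alone, would also be worthwhile, since rescue would support inhibition of the Ole1 pathway.

If your MIC rises to >64 µg/mL in air and stays at 2 to 4 in CO2, the discrepancy is explained, and both values should be reported with their conditions. If it stays low in both, we should exchange plates and isolate stocks, looking first at compound precipitation during dilution and binding to plastic.

Because tissues contain roughly 5% CO2, potency there approaching your Aspergillus value would justify continuing. The next tests would be more isolates and activity in serum, since host fatty acids might bypass Ole1 inhibition. Rescue by fatty acids in a plate does not rule out activity in an animal, though, so efficacy will need to be settled in an infection model.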